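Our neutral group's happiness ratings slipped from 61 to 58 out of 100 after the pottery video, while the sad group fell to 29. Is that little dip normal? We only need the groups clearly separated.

Yes, that dip is normal, and your groups look clearly separated. People often arrive mildly cheerful and drift down a few points while sitting through something uneventful. At 58, your neutral group is still close to where it started, and the 29-point gap is large for a mood induction. Keep the pottery video, since a livelier replacement could turn your control into a happy condition.

For the write-up, I'd do the following:

1. Compare post-video ratings between groups with baseline as a covariate, and report the difference with its confidence interval. That is the manipulation check that matters, so it's no problem if the three-point dip happens to be significant.
2. Give the means and standard deviations at both time points. If the standard deviations are around 20, for example, your gap is about d = 1.5.
3. Keep everyone in the main analysis, including anyone the sad video didn't move, because excluding people by their mood response undermines the randomisation.

If you're still collecting, start the main task straight after the rating and repeat the rating at the end, as film-induced moods often fade within several minutes. For a task longer than about ten minutes, a short top-up clip for both groups will help hold the gap. Otherwise, carry on as you are.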